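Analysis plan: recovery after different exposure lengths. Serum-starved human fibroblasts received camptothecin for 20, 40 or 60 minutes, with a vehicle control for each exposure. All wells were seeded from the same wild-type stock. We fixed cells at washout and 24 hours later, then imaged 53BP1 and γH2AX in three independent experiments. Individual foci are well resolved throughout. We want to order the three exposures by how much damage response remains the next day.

We will base the comparison on foci counts. Such counts can misorder a panel of genotypes, because one mutant may lose both markers while its DNA remains broken and another may keep them. A panel like that needs a physical break assay, such as neutral comets, on every line. Here every well comes from one wild-type stock, so genetic differences in break marking cannot affect the order, and the existing images are sufficient.

1. Code the images to hide the treatment, and apply the same detection settings to all wells within an experiment.
2. Tally apoptotic and uniformly γH2AX-bright nuclei separately.
3. Calculate mean foci per nucleus for each marker, exposure and time, and subtract the matching vehicle mean.
4. Order the exposures by excess foci at 24 hours, showing the washout values alongside.
5. Compare exposures by analysis of variance on the experiment means, with experiment as a blocking factor. Leave exposures tied if they cannot be distinguished.

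The report will give residual foci for each exposure with confidence intervals.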